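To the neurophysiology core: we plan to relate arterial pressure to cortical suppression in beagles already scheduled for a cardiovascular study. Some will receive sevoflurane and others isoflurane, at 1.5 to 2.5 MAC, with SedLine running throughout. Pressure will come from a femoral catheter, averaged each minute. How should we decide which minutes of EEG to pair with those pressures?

Any selection rule needs to be independent of the thing you are correlating, and an instrument's own quality score may not be. As the activity being measured fades, the instrument may treat what remains as contamination. Rejecting those readings cuts off the extreme of the relationship, and if rejection differs between groups, it can manufacture a group difference.

Your extreme is a nearly silent cortex, which is likely to coincide with your lowest pressures. Selecting on artifact percentage could lose those pairs, understate suppression during hypotension, and do so unequally for the two agents.

In dogs, this monitor sometimes marks heavy suppression as artifact when nothing is moving. At peak suppression, average artifact runs well above the awake value under sevoflurane, but below it under isoflurane or propofol. The evidence is slight, the difference is unexplained, and background noise is only a proposed cause. A minute with hardly any artifact may still be deeply suppressed.

Please send us every minute, including raw EEG, suppression ratio, muscle activity, artifact and your impedance log. We will plot artifact against suppression and muscle activity within each dog, then inspect the flagged traces. Nearly flat minutes with little muscle activity and sound electrodes will be retained. You will receive the pressure relationship with and without exclusions, along with the minutes lost for each agent and dose.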